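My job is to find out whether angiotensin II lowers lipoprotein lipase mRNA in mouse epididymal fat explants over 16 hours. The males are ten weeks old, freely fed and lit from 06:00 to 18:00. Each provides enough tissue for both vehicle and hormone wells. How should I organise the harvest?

Baseline differences between mice are the obvious worry, but each animal supplies its own control.

What remains open is the tissue's condition on arrival. Earlier circumstances can linger through an identical test. Yeast held longer in slow continuous culture can later survive near-starvation less well, for reasons unknown.

Here the earlier circumstance is the donor's time of day, and a poor choice could make an active hormone look inert. In fed male rats, perirenal fat responds when taken six or twelve hours after lights-on, but not at lights-on or mid-dark, probably following the signalling protein phospholipase C β4.

Feeding alone therefore may not protect my mice, though their window could differ. I'll pilot harvests at 06:00 and 12:00, with chow throughout, identical preincubation and 1 µM hormone. Comparing treated-to-vehicle changes between those hours should show whether timing matters. Meanwhile, noon is my provisional choice.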